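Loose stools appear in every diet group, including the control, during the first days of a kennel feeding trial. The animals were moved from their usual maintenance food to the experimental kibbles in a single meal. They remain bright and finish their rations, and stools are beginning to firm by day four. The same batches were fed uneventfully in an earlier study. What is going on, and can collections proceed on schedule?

This is most likely a transient upset from the abrupt diet change. The gut and its microbes need several days to adjust to a new food, and the controls were switched too. Bright animals, full appetites and firming stools all fit, and the earlier uneventful use argues against a fault in the batches. No treatment is needed, so keep the rations steady and water freely available.

Collections can proceed on schedule if they follow the usual adaptation period and stools are back to normal. For digestibility, allow at least five to seven days on the diet, ideally with two or three consecutive days of normal fecal scores before starting. For microbiota or fermentation products, allow about two weeks. If collection is due on day six and some stools are still soft, move it back a few days for all groups together, since loose feces are hard to recover completely. Score stools daily and record the episode in the study file.

If improvement stalls, first check rations against energy needs, because a denser kibble fed at the old weight or volume can loosen stools through overfeeding. Correct the amount and divide it into two meals. Then check the bags for rancidity or damp, as they have been stored since the last study. Ask the veterinarian to examine the animals and test feces if looseness lasts beyond a week or appears in animals still on the maintenance food, and promptly if there is blood, vomiting, lethargy or loss of appetite.

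Next time, blend in the new food at 25%, 50% and 75% for two days each, and count adaptation from the first day on the full test diet.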